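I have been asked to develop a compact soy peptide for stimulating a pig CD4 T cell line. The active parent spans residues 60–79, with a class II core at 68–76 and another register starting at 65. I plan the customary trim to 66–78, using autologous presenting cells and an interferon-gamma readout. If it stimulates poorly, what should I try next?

I would be asking a small excerpt to do the work of a larger structure. When the surroundings supply contacts or alignment, the excerpt looks feebler than it really is in place. I remember that a mutant of the gene activator EWS/FLI can be almost silent on an isolated DNA repeat yet active on the promoter containing it, possibly thanks to neighbouring factors.

My core is that repeat, and the discarded flank is its neighbourhood. A poor response might persuade me that the core was mapped wrongly, or needed stronger anchors, when I had merely cut too close.

In mouse work, native P-4 and P-3, the fourth and third residues before the core, can account for a severalfold difference in potency. They probably steady MHC binding, and glycines make up only part of the loss. Evidence is sparse even there, so pigs require a test. I would next try native 64–78, and will order it now as my default. It restores the competing anchor at 65, but that may cost less than the cut. I will titrate it with 66–78 and the parent. If the flank matters, it should move EC50 and maximum back towards the parent's.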